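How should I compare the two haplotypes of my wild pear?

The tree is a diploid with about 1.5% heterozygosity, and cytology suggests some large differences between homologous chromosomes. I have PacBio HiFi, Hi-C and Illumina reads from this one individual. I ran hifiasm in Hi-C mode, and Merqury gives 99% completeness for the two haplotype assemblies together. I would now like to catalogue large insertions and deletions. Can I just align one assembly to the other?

Best answer: Yes, go ahead. Extra preparation is needed when FALCON-Phase places haplotigs on primary contigs, because its default keeps only their aligned spans and can discard haplotype-specific ends. In that pipeline, you would make placement retain whole haplotigs before comparing anything. You used hifiasm, which phases directly in the assembly graph, so that trimming step never happened. Align the two assemblies and call insertions and deletions as usual. Confirm the events you care about with read depth and reads spanning the breakpoints, since contig breaks can resemble deletions.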